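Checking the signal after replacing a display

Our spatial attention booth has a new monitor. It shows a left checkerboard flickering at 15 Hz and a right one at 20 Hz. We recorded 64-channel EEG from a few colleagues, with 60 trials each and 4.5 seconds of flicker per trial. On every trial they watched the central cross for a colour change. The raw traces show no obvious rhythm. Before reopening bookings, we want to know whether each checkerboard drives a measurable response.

Use the electrodes where each response is strongest. Flicker responses are often invisible in raw traces and emerge only in the spectrum of the trial average.

Choosing the strongest sites causes trouble when you compare a stimulus while attended with the same stimulus while ignored. That difference can lie ipsilateral to the stimulus even though the response peaks contralaterally, so it calls for a cluster-based permutation test across the scalp. Here, attention stayed on the cross throughout, and you only need to detect a response. There is no attention difference to locate.

1. Reject trials with blinks or eye movements, and drop the first 0.5 seconds of flicker to remove the onset transient.

2. Detrend and Fourier transform the remaining 4 seconds. This segment holds exactly 60 and 80 cycles of the two tags and gives bins 0.25 Hz apart.

3. Split each person's trials into odd and even sets. In each set, compute evoked power as |mean(F)|², where F holds the single-trial complex coefficients for one electrode and frequency.

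4. Use the odd trials to pick the three strongest electrodes for each tag. Expect them at the back of the head, usually opposite the checkerboard.

5. Average the even trials' power spectra over those electrodes. Using separate trials keeps a chance peak from confirming itself.

6. Divide power at the tag by the mean of five bins on either side. Noise alone gives a ratio around one, whereas a clear response forms a narrow peak well above its neighbours.

7. If a peak is missing, check electrode contact, then use a photodiode to check frame timing and that the flicker starts at the same phase on every trial.

Clear peaks at both tags show that the new display drives the responses you need.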